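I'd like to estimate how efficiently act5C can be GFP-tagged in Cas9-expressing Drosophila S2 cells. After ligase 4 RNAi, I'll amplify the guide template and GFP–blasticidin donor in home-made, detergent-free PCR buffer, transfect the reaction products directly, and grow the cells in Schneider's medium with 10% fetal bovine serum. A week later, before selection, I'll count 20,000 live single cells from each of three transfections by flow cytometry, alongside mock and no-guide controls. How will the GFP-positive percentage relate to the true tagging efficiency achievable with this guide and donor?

The cytometer registers cells making enough folded GFP to exceed autofluorescence. With the usual promoterless GFP donor, this requires in-frame insertion into an expressed gene. Because act5C is very strongly expressed, even one tagged allele should be readily visible, and a week allows ample time for repair and fluorophore maturation.

Fluorescence could also come from residual donor, carried-over template plasmid or random integration. To matter, these would have to approach the frequency of real tagging. Transient expression fades over a week, productive random insertions are rare, and ligase 4 depletion reduces end joining. If no targeted tagging occurred, the sample would resemble the no-guide control, so this background is measured directly.

Tagging could instead be suppressed by transfecting unpurified PCR products. The main concern would be detergent, which can disrupt transfection complexes and harm cells, but this buffer contains none. The remaining salts, nucleotides and primers are heavily diluted in the culture and are unlikely to cause a substantial loss.

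The GFP-positive percentage, minus the no-guide background, should therefore be a good estimate of the tagging efficiency achievable with this guide and donor under these delivery conditions. Measuring before blasticidin avoids enrichment, and at an illustrative 2%, each sample contains 400 positives, giving a relative counting error of about 5%. The figure describes the fraction of all live cells carrying at least one expressed tag, rather than the fraction of alleles, since S2 cells carry multiple copies of the locus.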